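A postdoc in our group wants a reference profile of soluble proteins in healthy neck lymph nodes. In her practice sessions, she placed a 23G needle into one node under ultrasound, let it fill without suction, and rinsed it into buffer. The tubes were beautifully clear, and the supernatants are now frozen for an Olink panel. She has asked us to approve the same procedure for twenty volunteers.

Most people would start with that clear first pass, but a needle holds only microliters, and rinsing can dilute proteins below detection. A second pass tends to give richer, more consistent profiles. She should re-enter the node with a fresh needle, flush with 1 mL of ice-cold PBS, spin at 400 g for five minutes, and assay that first flush alone, even if pink. Finger-prick blood, loaded into an identical needle and processed identically, shows what carryover could explain. Evidence for this preference is thin, so she should pilot both passes.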